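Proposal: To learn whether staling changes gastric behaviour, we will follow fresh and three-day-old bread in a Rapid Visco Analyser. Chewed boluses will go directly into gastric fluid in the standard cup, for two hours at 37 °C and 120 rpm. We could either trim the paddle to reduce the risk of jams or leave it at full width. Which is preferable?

Review: Either way, you begin with a sticky lump in a thin liquid, surrounded by a featureless wall. A stirrer can simply carry such a lump along, probably because nothing holds it back long enough to tear it. Trimming gives your bolus still more room, and probably makes this worse. Expect delayed breakdown and a viscosity error of unknown direction, which you could mistake for an effect of staling.

Leave the paddle whole, and modify the cup. Fix three plastic baffles, each 1 × 1 × 50 mm, vertically to the wall at 120° intervals, reducing the clearance from 1.9 mm to about 1 mm. Confirm in a pilot that the paddle turns freely and carries no lump, and treat viscosities as comparative. Keep the brief spikes in the trace. They probably come from fragments catching, and their disappearance suggests which bread disintegrates sooner.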